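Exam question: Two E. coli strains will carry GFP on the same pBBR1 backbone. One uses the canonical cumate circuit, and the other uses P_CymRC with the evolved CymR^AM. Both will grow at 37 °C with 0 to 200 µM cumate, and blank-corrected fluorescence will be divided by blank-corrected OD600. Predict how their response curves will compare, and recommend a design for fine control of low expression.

Model answer: Unequal culture density might seem a problem, but the normalisation accounts for it.

The important difference is that one regulator has been evolved, which need not improve every property. Heightened sensitivity to a signal can bring weaker repression without it, even through changes away from the DNA-binding domain.

CymR^AM is such a regulator. Its curve should start higher, rise at lower cumate concentrations and stay graded over a narrower range. Anyone assuming that the newer circuit is tighter would choose the poorer one for low expression.

The extra leak comes from S110G and A171V, since either substitution raises basal expression in canonical CymR, although the mechanism and fold size are not established. The best tested design retains P_CymRC and the codon-optimized repressor gene but restores Ser110 and Ala171. It leaks less than either parent. Confirm its off state by western blot and then with a sensitive enzyme reporter, because GFP can conceal meaningful leak.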